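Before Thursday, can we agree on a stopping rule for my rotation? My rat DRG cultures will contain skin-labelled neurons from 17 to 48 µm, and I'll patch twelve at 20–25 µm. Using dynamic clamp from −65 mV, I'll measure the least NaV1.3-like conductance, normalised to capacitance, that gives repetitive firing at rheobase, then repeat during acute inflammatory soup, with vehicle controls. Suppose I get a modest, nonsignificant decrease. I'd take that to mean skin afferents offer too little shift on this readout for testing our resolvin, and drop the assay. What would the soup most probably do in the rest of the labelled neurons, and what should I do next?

What would twelve cells at 20–25 µm tell me? They would describe one narrow slice of the labelled population. A modest, nonsignificant decrease would not establish absence of an effect even there.

Are the others just bigger versions? No. Your slice is probably rich in C-fibre neurons, while the larger cells include many myelinated afferents. Normalising to capacitance corrects for membrane area, but not for different channels. Vehicle controls handle drift, but not that selection.

Shouldn't small nociceptors respond most, making this the best case? That is my first instinct, since they are classic targets of inflammatory mediators. But what does this readout measure? It measures how much added sodium conductance switches a cell into repetitive firing. Many small neurons already sit near that switch, which leaves little room for a decrease. Their firing also leans on NaV1.8. Soup could sensitise them without greatly changing their need for a fast, NaV1.3-like current.

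What about the larger neurons? They commonly fire once at onset because low-threshold potassium currents restrain further spikes. Your injected conductance competes directly with that restraint. If soup weakens it or boosts subthreshold inward current, the required conductance should drop. These cells also start further from the switch, so they have more room to move.

Can they sense the soup? Many probably can. Myelinated afferents include nociceptors, and receptors for prostaglandins and serotonin are not confined to small cells. Some large touch neurons may still do nothing.

So I expect soup to lower the required conductance in the medium and large labelled neurons, probably by more than in your sample. I hold that with moderate confidence, and I would not agree to the stopping rule. Next, patch a comparable group at about 30–48 µm with the same soup and vehicle protocol, analysed separately. Drop the assay only if the confidence intervals in both groups exclude a shift big enough for testing your resolvin.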